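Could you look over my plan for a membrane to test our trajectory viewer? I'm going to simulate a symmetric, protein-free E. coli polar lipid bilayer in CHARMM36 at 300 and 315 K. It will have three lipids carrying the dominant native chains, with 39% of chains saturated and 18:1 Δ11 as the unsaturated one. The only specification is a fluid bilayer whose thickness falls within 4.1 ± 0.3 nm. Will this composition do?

Yes, it will. Cutting the mixture down to its dominant native chains can leave it modestly too ordered and about 0.05 nm too thick, especially near 277 K. Labs differ on this, so people who need a close structural match check against the full mixture and try 18:1 Δ9 if necessary.

Your specification, however, allows 0.3 nm either way, several times that shift. With saturation already close to the extract's, the bilayer should be fluid at both temperatures. Keep the native chains and build it as planned.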